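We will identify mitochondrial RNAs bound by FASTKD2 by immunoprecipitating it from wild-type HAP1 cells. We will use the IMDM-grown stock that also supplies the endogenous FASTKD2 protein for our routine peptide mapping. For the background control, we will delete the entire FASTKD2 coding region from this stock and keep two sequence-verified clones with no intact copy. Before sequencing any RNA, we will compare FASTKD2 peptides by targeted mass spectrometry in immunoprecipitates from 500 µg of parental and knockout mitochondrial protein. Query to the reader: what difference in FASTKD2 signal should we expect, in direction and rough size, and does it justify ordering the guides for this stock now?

A knockout can only lose a signal that its parent has, so the first thing to consider is whether these particular cells make FASTKD2. Cell stocks change over time, and in a nearly haploid line such as HAP1, a single mutation can remove a protein. If that had happened, both immunoprecipitates would look empty. Here, though, the same stock already supplies endogenous FASTKD2 for peptide mapping. That is direct evidence that the protein is present and gives detectable peptides, and enrichment from 500 µg of mitochondrial protein should provide plenty with a working antibody.

Next, consider whether the knockout could keep some protein. Small edits sometimes allow a shortened product through exon skipping or a later start codon, but deleting the whole coding region leaves nothing to translate. HAP1 cells often become diploid, which is why verifying that no intact copy remains matters, and your plan includes that. Protein made before editing will be degraded or diluted away as each clone grows.

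Losing FASTKD2 could also impair respiration and slow growth. However, IMDM is rich in glucose and contains pyruvate, which helps cells cope with weakened mitochondria, so recovering clones is a reasonable expectation. Using equal amounts of mitochondrial protein allows for differences in yield, and keeping two clones helps reveal the quirks of either one.

Finally, the antibody may capture other proteins, but targeted mass spectrometry distinguishes their peptides by mass, fragmentation and retention time. Any apparent FASTKD2 in the knockout should therefore be background, which means the exact ratio will depend largely on your detection limit.

Expect a strong parental signal and essentially none in either knockout, a drop of at least tenfold and probably a hundredfold or more. The direction is close to certain, while the size is an estimate. Go ahead and order the guides for this stock now.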